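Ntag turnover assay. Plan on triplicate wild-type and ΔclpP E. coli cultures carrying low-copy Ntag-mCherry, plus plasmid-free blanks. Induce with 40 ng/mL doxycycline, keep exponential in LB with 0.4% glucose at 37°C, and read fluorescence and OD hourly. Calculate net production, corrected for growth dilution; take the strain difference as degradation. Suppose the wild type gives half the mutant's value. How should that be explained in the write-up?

Subtracting one strain from another works for a reporter that is otherwise stable, is made at similar rates in both, and fluoresces in proportion to its amount. It is worth checking how well Ntag-mCherry fits that description.

One concern is that mCherry itself, rather than the tag, is being degraded. To explain your result, ClpP would have to remove untagged mCherry on roughly the timescale of cell division. Yet mCherry is a tightly folded barrel that normally persists for many generations in E. coli, and ClpP's partner ATPases need a recognition signal to engage it. Bleaching and ClpP-independent losses should be small and shared by both strains. This explanation is unlikely, although untagged mCherry in both backgrounds would confirm tag dependence and check that the deletion does not alter synthesis.

The second concern is that fluorescence imperfectly reports the tagged protein. Maturation takes tens of minutes, comparable to a doubling in LB, so some molecules are destroyed before they ever fluoresce. For a rough illustration, with a 30-minute doubling time, a twofold steady-state difference implies a 30-minute half-life if maturation is instant, but nearer an hour if maturation has a 40-minute half-time. In addition, common mCherry sequences have an internal start near Met10 that can produce some untagged fluorescent protein, shrinking the difference. Both effects matter for extracting a rate constant, but neither would create a large deficit in the wild type without degradation.

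I would explain the result as ClpP-dependent degradation of Ntag-mCherry, most likely directed by the tag. You could write: "After correction for growth dilution, net production of fluorescent Ntag-mCherry in the wild type was 50% of that in ΔclpP, consistent with ClpP-dependent degradation removing about half of the reporter output, assuming equal synthesis." Present the difference as an apparent degradation rate, and reserve an exact half-life for a chase experiment.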